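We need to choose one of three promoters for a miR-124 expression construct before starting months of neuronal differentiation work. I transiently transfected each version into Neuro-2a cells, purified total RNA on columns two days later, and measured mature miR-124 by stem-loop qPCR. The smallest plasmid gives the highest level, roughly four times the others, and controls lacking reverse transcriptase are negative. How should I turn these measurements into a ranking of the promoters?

All three plasmids encode the precursor, so your ranking may partly reflect how much plasmid reached each RNA tube. Columns let DNA through, and stem-loop assays can detect it. Because that signal mostly depends on reverse transcriptase, your negative controls do not settle the matter.

Digest 5 µg of each RNA for one hour at 37°C in 20 µL containing 4 units of RNase-free DNase I, 1× buffer and 40 units of RNase inhibitor. Carry an enzyme-free mock alongside. Add EDTA to 5 mM, inactivate for 10 minutes at 75°C, chill, requantify and reverse transcribe 10 ng.

With ΔCt defined as miR-124 Ct minus reference Ct, estimate each construct's inflation as 2^(ΔCt treated − ΔCt mock). Do not share one correction among constructs, since carryover can differ. Also assay pure plasmid with and without digestion to confirm that the enzyme removes its signal.

Rank the promoters by 2^(−ΔCt) from treated RNA across independent transfections, allowing for transfection efficiency. Choose the current leader only if its advantage survives.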